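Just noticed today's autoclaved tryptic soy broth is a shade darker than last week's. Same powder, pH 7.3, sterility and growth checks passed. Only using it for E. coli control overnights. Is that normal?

Yes, that's normal, and the broth is fine for your E. coli overnights. Tryptic soy broth darkens a little when its glucose reacts with amino compounds during autoclaving, so today's batch probably just spent longer hot. With the pH on target and both checks passed, there's no reason to remake it.

If you'd like a more consistent colour:

- Use 121 °C for 15 minutes for bottles up to about a litre, keeping volumes and load sizes similar.
- Unload as soon as it's safe, since browning continues in a hot chamber.

If you measure OD600, blank with broth from the same batch. I'd only discard a batch that turned distinctly brown, precipitated, fell outside pH 7.1 to 7.5 or supported poor growth.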